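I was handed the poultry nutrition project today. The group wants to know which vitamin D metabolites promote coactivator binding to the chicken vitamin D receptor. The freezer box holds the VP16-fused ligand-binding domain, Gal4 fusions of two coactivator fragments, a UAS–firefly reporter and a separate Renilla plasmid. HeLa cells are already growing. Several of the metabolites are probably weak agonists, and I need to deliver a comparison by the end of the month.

The natural first move is to transfect what is in the box and add the metabolites. Gal4 takes care of DNA binding, so nothing seems absent. But this receptor partners with RXR, as FXR does, and FXR assays can need RXR cotransfected. In HeLa cells lacking that addition, weaker bile acids can look inactive toward SRC1, and even a potent agonist can show nothing with PGC-1α. I could end up discarding active metabolites for the same reason.

Perhaps overexpressed receptor outnumbers the native RXR that helps it bind coactivator. That is only a plausible account, and the evidence is narrow even for FXR. I need a pilot to learn whether it applies to my receptor.

First, I will get an RXRα plasmid without a Gal4 or VP16 fusion. My mix per well of a 96-well plate will be 50 ng reporter, 5 ng receptor fusion, 5 ng coactivator fusion and 1 ng Renilla. I will run each coactivator with no RXR and with several amounts around 5 ng, since that figure is just borrowed from transactivation assays. Empty vector will keep the DNA total level.

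After 24 hours, I will add vehicle, calcitriol as the strong agonist or calcifediol as the weak one, then read the plate 24 hours later. I will compute firefly/Renilla with ligand over firefly/Renilla with vehicle, always within one mix, and plot baselines in case RXR alters them.

If RXR helps, I will fix it at the lowest dose that responds clearly and repeatably for the whole panel. If both agonists work equally well without it, I can omit it. Should calcitriol look flat, RXR is my first check.

I also need wells with empty VP16 plus RXR to establish receptor dependence. Any later mutant that loses signal gets a separate dimerization test against Gal4–RXR. My report will state whether RXR was supplied, because it might bind the coactivator itself.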